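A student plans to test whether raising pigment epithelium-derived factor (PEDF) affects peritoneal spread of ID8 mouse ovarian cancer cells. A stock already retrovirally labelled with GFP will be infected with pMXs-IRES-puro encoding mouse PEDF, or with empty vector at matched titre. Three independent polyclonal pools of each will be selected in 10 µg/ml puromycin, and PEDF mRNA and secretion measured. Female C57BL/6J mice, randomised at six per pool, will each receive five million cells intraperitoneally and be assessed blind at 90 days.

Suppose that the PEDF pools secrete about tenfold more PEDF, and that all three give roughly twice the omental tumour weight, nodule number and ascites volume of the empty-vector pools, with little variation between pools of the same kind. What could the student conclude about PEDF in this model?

The pMXs vector integrates into the genome of dividing cells and produces a single transcript encoding both the inserted gene and, through the IRES, puromycin resistance. Selection therefore enriches for cells that express the insert. The empty vector puts cells through the same infection, integration and selection without supplying PEDF. Each polyclonal pool contains many different integration sites, so it averages over the peculiarities of individual clones.

Could retroviral infection itself have made the cells more aggressive? Integration can disturb nearby genes, and selection can favour unusual cells, but to explain this result those effects would have to fall consistently on the PEDF side. Both groups come from the same GFP-labelled stock, receive matched titres and undergo the same selection, so any general effect of infection is shared. A chance insertion might alter one pool, but it is very unlikely to produce the same doubling in all three independent PEDF pools while sparing all three controls. The close agreement between pools of the same kind shows that such variation is small beside the difference observed. Infection is therefore not a credible explanation.

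The student can conclude that raising PEDF expression in ID8 cells promotes their peritoneal tumour growth and spread in female C57BL/6J mice. About tenfold higher secretion roughly doubles omental tumour weight, nodule number and ascites volume at 90 days. The secretion measurements confirm that the manipulation worked, while randomisation and blind assessment guard against bias in allocation and scoring. With eighteen mice per condition, the results should be shown by pool, treating the three pools per condition as the independent replicates.

Whether PEDF acts on the tumour cells themselves or on surrounding host cells is a question for further work, but in this model its overexpression favours the tumour.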